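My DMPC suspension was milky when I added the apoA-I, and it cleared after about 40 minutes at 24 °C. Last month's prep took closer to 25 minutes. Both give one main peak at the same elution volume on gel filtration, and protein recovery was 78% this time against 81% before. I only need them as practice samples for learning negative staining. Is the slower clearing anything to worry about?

No, your prep sounds fine. It cleared, it gives one main peak at the same elution volume, and 78% against 81% recovery is ordinary variation. DMPC solubilization is fastest right at the lipid's phase transition, about 24 °C, so a degree's difference or somewhat larger starting vesicles can easily turn 25 minutes into 40.

For staining, take a fraction from the top of the peak and try a few dilutions around 10 to 20 µg/ml protein. Use Tris or HEPES buffer, since phosphate precipitates uranyl stains. Put 3 to 4 µl on a freshly glow-discharged carbon grid for 30 to 60 seconds, blot from the edge, and touch it to two drops of water. Follow with two drops of 2% uranyl acetate or fresh 0.75% uranyl formate, staying on the last for about 30 seconds, then blot to a thin film and air dry. Follow your local rules for uranyl handling and waste.

Expect round face-on particles, roughly 10 to 20 nm across depending on your lipid ratio, and some short rods, which are disks on edge. Stacks like coins are a common staining artifact, especially with phosphotungstate, and dilution usually reduces them. Keep the stock at 4 °C rather than freezing it.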